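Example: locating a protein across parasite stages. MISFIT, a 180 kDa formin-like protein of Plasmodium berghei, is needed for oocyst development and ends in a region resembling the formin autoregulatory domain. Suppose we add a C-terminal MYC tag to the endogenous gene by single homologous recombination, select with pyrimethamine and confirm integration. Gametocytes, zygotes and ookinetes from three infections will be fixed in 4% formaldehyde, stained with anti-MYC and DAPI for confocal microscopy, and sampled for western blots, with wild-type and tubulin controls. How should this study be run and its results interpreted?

Let's start with what the microscope detects, which is bound antibody, and only by inference MISFIT. Fixation and haemozoin can contribute background, and an anti-mouse secondary can pick up mouse immunoglobulin carried over from the blood. If no tagged protein were present, we would still see those signals, but they would appear equally in wild type processed and imaged identically. Our control therefore handles them, while a band near 180 kDa found only in the tagged line shows that we have the full-length fusion.

Could we be looking at a protein that the tag has disabled? The C terminus resembles an autoregulatory domain, so this is a fair question. To mislead us, though, the tag would have to alter targeting or stability substantially. MYC is a short peptide, it removes no native sequence, and such regulatory segments commonly tolerate additions. Expression also remains under the native promoter. Disruption is therefore unlikely, and we have a direct check: the tagged gene is the only functional copy, so a disabled protein would give the oocyst defect. Normal ookinetes alone would not test that.

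So we can run the study as planned. We clone the line, confirm loss of the unmodified locus, and feed mosquitoes alongside wild type, expecting normal oocysts that retain the tag. We permeabilise after fixation, identify stages and gametocyte sex by morphology or markers, and collect confocal stacks against DAPI. For westerns, we use enriched stages and transfer conditions suited to a large protein, treating tubulin as an approximate loading guide across stages. Staining specific to the tagged line, supported by the expected band, can be read as MISFIT's location, with overlap through the DAPI volume indicating a nuclear protein. An unstained stage means that the protein is below detection there.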